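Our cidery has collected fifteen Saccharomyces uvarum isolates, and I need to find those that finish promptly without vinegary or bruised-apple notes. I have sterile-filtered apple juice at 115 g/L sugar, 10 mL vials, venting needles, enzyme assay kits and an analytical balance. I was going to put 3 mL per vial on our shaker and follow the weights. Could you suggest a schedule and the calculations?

Weight loss curves arise as yeast converts sugar to ethanol and CO2 escapes through the vent. They reveal little about oxygen entering the juice, which can strongly affect both faults you care about.

With wine yeast, shaking 3 mL in these vials sends acetic acid and acetaldehyde far above wine concentrations, although the average CO2 curve still resembles that of a bigger shaken vessel. Shaking 5 mL usually brings acetic acid down instead. Either way, replicates agree less well. Start with 5 mL and no shaking, the most repeatable of the setups tested.

That advice comes from S. cerevisiae in grape must, and other labs report mixed results, so check it with your species and juice.

1. Choose four isolates. Prepare six vials of each per condition, comparing 5 mL static with 5 mL at 175 rpm.
2. Pitch 2 × 10⁶ viable cells/mL, close tightly, insert a 26G needle and incubate at 24 °C.
3. Weigh two or three times a day. Express losses as grams per litre of juice and apply loess smoothing with span 0.45.
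4. Multiply initial sugar by 0.482 to obtain theoretical CO2, here 55.4 g/L. Find the times to 35%, 50% and 80% of this, and subtract the lag, meaning the time to 2 g/L.
5. Verify that less than 1.5 g/L sugar remains, then assay end products. Wine's 20–80 mg/L acetaldehyde and 0.2–0.6 g/L acetic acid are only rough guides for cider, but high values of both in every isolate suggest overaeration.
6. Work out each trait's coefficient of variation, 100 × standard deviation / mean, per isolate. Average over isolates, then add up kinetic and metabolite traits separately. Aim for less than about 3% on total CO2 loss.

Screen all fifteen under whichever condition gives the lowest totals.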